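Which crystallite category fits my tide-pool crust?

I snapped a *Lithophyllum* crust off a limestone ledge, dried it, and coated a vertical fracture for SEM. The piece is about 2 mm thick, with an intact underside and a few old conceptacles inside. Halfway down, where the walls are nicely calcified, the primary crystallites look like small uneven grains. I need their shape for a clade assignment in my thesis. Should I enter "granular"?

**Best answer:** Image the hypothallus before you enter anything. Halfway down you are probably in perithallus, where primary crystallites often look granular even in specimens with rhomboidal plates. The epithallus is usually unclear too. Go to the basal cells, or to prostrate cells overgrowing an old conceptacle roof. Between adjacent filaments, inspect the outermost wall layer face-on for rhomboids about 0.3–0.4 µm across. Confirm them in several cells and report the tissue. Support for this is limited and varies between labs, so try it on a sequenced specimen as well.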